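When you score Cryptococcus mating on V8 agar, it is unsafe to conclude from a thinner late spot fringe that the deleted gene promotes mating. In C. neoformans, crosses lacking the mating repressor Ssn8 filament earlier than wild type, by about 8 hours, yet have a weaker fringe at 18 hours. One late look at the edge can therefore reverse your conclusion.

Judge direction from early onset and from the sparse interior of a diluted spread. Grow strains on YPD agar at 30°C for 2 days, resuspend single colonies in sterile water, and mix opposite mating types equally. Spot some mixture on V8 plates. Dilute the rest enough to give sparse cells, add it at one side of a slide thinly coated with V8 agar, and tilt to spread. Include wild-type crosses, crosses with one or both parents mutant, and reconstituted and overexpression crosses. Incubate at 26°C in light. Examine plates at 8 and 18 hours, and photograph slide interiors at 100–200× at 9, 18 and 44 hours, recording edges separately. Interiors keep the ssn8 advantage throughout, even after slide edges even out.

Losing Ssn8 raises baseline pheromone transcript and brings its peak forward, while overexpression reduces pheromone induction and filamentation. Why the mutant fringe is thinner is unknown. The mating response may start and end sooner, or agar invasion and altered cell walls may reduce the visible fringe. Onset and interior scoring detect derepressed filamentation either way. The mutant also filaments alone on filament agar, so you need parent-only controls on V8 to attribute filaments to mating.

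Results differ between labs, so check your own strains by comparing mutant and wild-type crosses, plus each parent alone, as spots and diluted spreads at 8–9, 18 and 44 hours. Keep ordinary spots if the readouts agree, and favor onset and interiors if they conflict, crediting mating only with filaments beyond what the parents make alone.

The reversal occurs with ssn8 in serotype D (JEC20/JEC21) on V8 in light, and it may be transient, since crosses with one mutant parent filament profusely by 3 days. For other repressors, serotypes, media or darkness, treat it as possible but not certain. Ordinary plates still reveal sterility and the reduced filamentation caused by overexpression. Normal onset does not exclude a repressor, because crosses lacking Cwc1 show their advantage at 18 hours but not at 9.

By default, judge direction from early onset and sparse interiors together, and never from a late fringe alone.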